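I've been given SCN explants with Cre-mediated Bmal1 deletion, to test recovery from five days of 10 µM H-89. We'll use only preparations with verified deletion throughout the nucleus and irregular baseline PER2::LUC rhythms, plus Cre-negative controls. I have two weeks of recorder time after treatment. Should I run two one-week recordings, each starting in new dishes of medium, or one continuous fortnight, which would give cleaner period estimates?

Cells that escape Cre are the standard worry, but verified deletion is already a condition of inclusion.

The real choice is between waiting longer and offering another chance to restart. A rhythm sustained by a network, without clocks in its cells, may not return just because a reversible block has been lifted. Controls with intact clocks can't vouch for it, and I can't count on time alone doing the job.

With the continuous fortnight, I could get two weeks of arrhythmic traces from the deleted slices and perfect recovery from the Cre-negative ones. I might then conclude that Bmal1 is needed to survive kinase inhibition with rhythmicity intact, having underestimated what the network can do.

Germline Bmal1-null explants are my warning. After days of H-89 or MDL-12,330A, most restart only on a second medium change, although wild types recover on the first. It's a lightly supported observation with no known cause, so for a conditional deletion I hold it as a suspicion.

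I'll take the two one-week recordings. Each will begin with a transfer into 1.2 mL of warm, drug-free medium with 0.1 mM luciferin, for controls too. I'll keep some deleted slices in fresh drug at both transfers to test handling alone. Then I'll score repeated peaks against each slice's baseline, week by week. Recovery confined to the second week would tell me not to trust a verdict based on the first washout.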